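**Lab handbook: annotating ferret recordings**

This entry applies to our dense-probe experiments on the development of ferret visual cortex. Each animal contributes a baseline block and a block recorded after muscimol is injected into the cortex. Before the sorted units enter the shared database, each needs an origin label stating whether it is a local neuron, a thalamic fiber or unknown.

Keep fiber candidates even when their rates plunge, because cortical muscimol can cost thalamic axons some four fifths of their spikes.

1. Divide treated by baseline rate, and flag units outlasting nearly silenced neighbors. That contrast suggests outside origin.
2. Require a spatially broad second peak, over 1 ms long, in the multichannel average, since incompletely inhibited neurons also persist.
3. Confirm by inactivating the visual thalamus, which should eliminate the remainder.
4. Check how much confirmed fibers slowed, because this guidance derives from mice and evidence from other labs is inconsistent.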